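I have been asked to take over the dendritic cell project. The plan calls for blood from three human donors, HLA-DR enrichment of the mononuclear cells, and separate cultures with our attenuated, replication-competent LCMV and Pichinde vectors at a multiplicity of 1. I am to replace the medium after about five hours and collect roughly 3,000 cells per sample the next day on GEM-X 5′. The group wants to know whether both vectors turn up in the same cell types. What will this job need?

My first instinct is to design two primer sets, since neither vector makes tailed RNA. But ordinary oligo-dT priming detects both in this setup. Custom primers show no apparent benefit in Nanopore sequencing, and although they might add something in droplets, I can map cell types without them.

My effort belongs in the reference. I must add each vector's four viral genes and transgene, or I will count nothing and blame the chemistry.

I need a mock per donor, aligned the same way, and at least 30,000 reads per cell. Any detected vector gene makes a cell positive, and I will divide by the total for each donor, vector and cell type. I expect about a third of monocytes and a tenth to a third of dendritic cells. Rare subsets will supply only dozens of cells, so small differences will mean little.

Clean mocks won't exclude floating RNA. I will also check exposed lymphocytes and empty droplets, trying a higher cutoff if needed.

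Engulfed particles could count as positives, so I will compare RNA carriage, using the kit as supplied.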